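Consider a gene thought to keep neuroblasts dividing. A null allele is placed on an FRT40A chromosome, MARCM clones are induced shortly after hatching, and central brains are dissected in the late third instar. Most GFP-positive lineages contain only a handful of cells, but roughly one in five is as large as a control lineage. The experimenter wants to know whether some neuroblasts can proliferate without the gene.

First establish which lineages are mutant by including a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose it. GFP alone is insufficient, because central brain neuroblasts can heritably switch off intact tub-GAL80 and produce labeled lineages that remain heterozygous. These can make up a fifth of clones, although rates depend on the insertion. Score the marker blind to clone size, and count clones per lobe without heat shock (b) and with it (m). If b/m approximates the fraction of large lineages, every neuroblast may need the gene.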